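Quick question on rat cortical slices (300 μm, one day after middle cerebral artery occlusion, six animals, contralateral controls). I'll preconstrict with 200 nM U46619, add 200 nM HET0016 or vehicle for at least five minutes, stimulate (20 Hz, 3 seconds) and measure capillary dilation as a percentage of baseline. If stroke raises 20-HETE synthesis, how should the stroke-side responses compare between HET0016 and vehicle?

The readout is a change in capillary width, which depends on neurons firing, dilator signals reaching pericytes, and those pericytes having tone to release. Extra 20-HETE opposes that relaxation, so inhibiting its synthesis should enlarge the evoked response.

One concern is that HET0016 could widen vessels before stimulation. The arithmetic effect is small: as a rough example, a 0.5 μm dilation is 10% of a 5 μm baseline and 9.1% of a 5.5 μm baseline. Hiding a rescue would require losing most of the available tone, which is unlikely while U46619 continues to drive constriction through thromboxane receptors in both arms. Widening would also tend to understate a rescue, so it would not readily manufacture one. Using the stable diameter just before stimulation as baseline, and recording diameters before and after each drug, covers this.

Another concern is that dead neurons or irreversibly contracted pericytes would give no response whatever the 20-HETE level. That would dominate in the infarct core, but should matter much less in intact surrounding cortex, using capillaries that visibly constrict to U46619. If the deficit arose from such damage, or from anything else independent of 20-HETE, both stroke-side arms would remain similarly blunted. HET0016 is potent and reasonably selective at 200 nM, so an unrelated drug action is unlikely to mimic recovery.

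In viable stroke-side cortex, HET0016 should therefore give larger evoked dilations than vehicle, restoring the blunted response partly or largely towards the contralateral level. Contralateral responses should change much less. A greater drug effect on the stroke side, compared within animals, would support increased suppression of capillary dilation by 20-HETE after stroke.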